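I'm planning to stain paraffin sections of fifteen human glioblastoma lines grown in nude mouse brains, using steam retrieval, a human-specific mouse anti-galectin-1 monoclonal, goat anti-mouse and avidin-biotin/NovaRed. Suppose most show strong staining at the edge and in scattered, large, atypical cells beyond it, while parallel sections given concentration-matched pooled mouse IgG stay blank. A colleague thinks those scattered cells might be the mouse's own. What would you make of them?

The detail that stands out is a mouse primary on mouse tissue. Goat anti-mouse can bind endogenous immunoglobulin, which nude mice still make and which leaks around tumours and can be taken up by host cells. But that signal needs no specific primary, so it would appear in your pooled IgG sections too. So would endogenous biotin, peroxidase or nonspecific Fc binding. Those sections are blank.

For the cells to be murine, the monoclonal itself would have to recognise something in the host, such as galectin-1 in reactive astrocytes. The IgG control doesn't test that, but your antibody is human-specific, and large, atypical cells scattered beyond a similarly stained edge are just what infiltrating glioblastoma looks like. Cross-reaction with reactive glia would tend to give a more regular halo of stellate cells.

I would read them as galectin-1-positive human tumour cells invading the brain. In most of your lines, then, galectin-1 is strongly expressed at the margin and in invading cells, although staining alone doesn't show that it drives invasion.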